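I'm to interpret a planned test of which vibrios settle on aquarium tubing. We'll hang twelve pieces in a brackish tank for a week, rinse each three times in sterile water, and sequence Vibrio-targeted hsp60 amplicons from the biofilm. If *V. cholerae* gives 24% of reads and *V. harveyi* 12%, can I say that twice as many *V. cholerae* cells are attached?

Carryover of swimming cells is the obvious objection, but the rinses should cover that.

What bothers me is comparing two members of a pool after amplification. Each sequence has its own yield, so the ratio coming out needn't be the ratio going in. Even balanced pools of equal-length synthetic DNA can emerge from cloning badly lopsided, for unknown reasons.

For this marker, limited evidence says that *V. cholerae* and *V. vulnificus* read about twofold high at such shares, perhaps through primer affinity and their having hsp60 on both chromosomes. *V. harveyi* reads somewhat low. My apparent winner could really be second.

I'll put counted cells of the main species through the whole workflow, in even and uneven mixtures. I'll divide biofilm shares by the even mixture's read-to-cell ratios and renormalise, ranking the species only if that calculation also recovers the uneven mixtures.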